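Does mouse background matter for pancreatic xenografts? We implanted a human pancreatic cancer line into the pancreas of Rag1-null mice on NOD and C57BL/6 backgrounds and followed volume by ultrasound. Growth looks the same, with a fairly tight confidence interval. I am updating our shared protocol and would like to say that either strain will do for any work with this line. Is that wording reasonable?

It goes beyond your data. You can say that the hosts give similar tumor sizes in the pancreas, at your dose and follow-up time. A tight interval cannot tell you what happens elsewhere, and someone will use your protocol for flank tumors.

Location can determine whether a host difference appears. Breast cancer cells can grow alike across strains in the mammary fat pad yet differ subcutaneously, perhaps because the native tissue supplies missing support. That explanation is untested, and the pattern rests on one cell line, so check yours directly.

Within each strain, allocate mice at random to pancreas or flank. Keep sex, age, cell batch and dose the same, and use ultrasound for both. Fit log volume with strain, site, time and all interactions, plus a random effect for mouse. Test strain by site and report both NOD-to-C57BL/6 ratios with intervals.

Don't adopt the flank as a universal screen either, since it can miss a stromal gene effect that shows at the native site. Give separate host recommendations for each location.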